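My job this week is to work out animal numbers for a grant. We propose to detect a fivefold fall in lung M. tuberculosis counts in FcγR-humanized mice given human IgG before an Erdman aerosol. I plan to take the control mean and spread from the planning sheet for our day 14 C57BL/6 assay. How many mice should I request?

That sheet describes the wrong baseline. Untreated humanized lungs hold fewer bacteria than wild-type lungs at two weeks, reaching parity by four, so I could overestimate the room for a fivefold fall. I need a workable schedule before a sample size: about 18 CFU inhaled, 50 μg intraperitoneally on days −1 and +10, and lungs at about day 21. I'll budget provisionally for a 0.7 log10 difference with a generous standard deviation, then set final numbers from the spread in humanized controls harvested on day 21.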